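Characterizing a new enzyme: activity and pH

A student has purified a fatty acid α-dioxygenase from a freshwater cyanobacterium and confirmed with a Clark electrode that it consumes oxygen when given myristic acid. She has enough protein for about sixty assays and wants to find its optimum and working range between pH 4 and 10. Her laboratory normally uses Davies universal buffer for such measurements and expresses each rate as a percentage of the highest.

A curve obtained this way could show a sharp optimum for an enzyme that actually works well across three pH units. Davies buffer contains phosphate, in which α-dioxygenases can lose much of their activity, and rates in the mixture may be roughly tenfold too low. Because inhibition can vary with protonation, converting to percentages need not restore the shape. PIPES, HEPES and MOPS are also suspect, and MES and TAPS are unvalidated. The essential precaution is to use single buffers and compare them at equal pH.

1. Prepare 0.2 M stocks. Per 100 mL, use 1.64 g anhydrous sodium acetate for pH 4–6, 2.42 g Tris base for pH 7–9, or 1.50 g glycine for pH 9–10. Titrate at assay temperature, using HCl for the first two and NaOH for glycine. Use each at 0.1 M.

2. Measure a reference initial rate in Tris at pH 7 and 25 °C, with 2 mM myristic acid and 1% (v/v) Triton X-100. Detergent raises activity considerably, so include it throughout.

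3. Measure replicate rates across the range, running both Tris and glycine at pH 9.

4. Test any additional buffer by adding increasing amounts to the reference assay at matched pH and ionic strength. Reject it if rates decline beyond replicate scatter. Accept a mixture only if it reproduces single-buffer rates everywhere.

5. Check pH before and after each reaction. Buffer capacity is 2.3 × C × f × (1 − f), where C is concentration and f = 1/(1 + 10^(pKa − pH)). Acetate at pH 6 and Tris at pH 7 provide only about 12 and 17 mM per pH unit, although this should suffice for roughly 0.25 mM dissolved oxygen. Neither serves well at pH 6.5.

6. Plot each buffer separately, leaving any jump at shared pH visible. Confirm a narrow optimum in a second buffer.

Low rates in acid may partly reflect poor fatty acid solubility. The inhibition is known from few enzymes and its mechanism is unexplained, so every new homologue needs these comparisons.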